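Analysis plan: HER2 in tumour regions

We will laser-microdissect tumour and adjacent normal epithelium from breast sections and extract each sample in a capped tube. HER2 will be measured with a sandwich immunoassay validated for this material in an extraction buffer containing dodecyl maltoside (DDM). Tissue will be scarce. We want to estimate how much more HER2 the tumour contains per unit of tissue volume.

Extraction will use the validated buffer, including its DDM. That detergent costs identifications in a different workflow, where microdissected, formalin-fixed paraffin tissue is digested in drops hanging from Teflon and passed through Evotips for mass spectrometry. Experience of that loss differs among laboratories, so it calls for a local check in that workflow. Our readout is antibody binding from a tube extract, with no hanging drop, digestion, C18 clean-up or LC-MS for DDM to disturb. Removing it would only take us outside the validation.

Standards and blanks will contain the same final DDM concentration as the samples. Each patient's extracts will be assayed in duplicate on one plate. We will read concentrations from the standard curve, multiply by the dilution factor and extract volume, and divide by dissected area times section thickness. Readings outside the quantifiable range will be handled under the assay's existing rules.

We will calculate each patient's log tumour-to-normal ratio and report the geometric mean ratio with its 95% confidence interval.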